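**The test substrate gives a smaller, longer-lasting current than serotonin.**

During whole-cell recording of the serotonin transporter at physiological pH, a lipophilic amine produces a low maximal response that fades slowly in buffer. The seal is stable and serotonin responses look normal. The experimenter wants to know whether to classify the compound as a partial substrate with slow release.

**Likely cause.** Uncharged amine enters the cell, inhibits the transporter internally, and later escapes to reactivate it.

**Remedy.** Collect the main dataset, including serotonin references, in MES-buffered bath at pH 5.5, keeping the pipette at pH 7.2. Start there with future amines. Confirm that serotonin's Km stays near 1 µM.

Acidification largely restores amplitudes, but rebinding can still stretch the decay. Apply substrate at five to ten times Km, then change directly to 100 µM cocaine at pH 5.5 within 100 ms. Do likewise with serotonin and fit single exponentials.

**Interpretation.** Any lag that cocaine removes points to rebinding, and this may be all of it. A rate equal to serotonin's, about 3 s⁻¹ with high internal potassium, shows only that release keeps up with the transporter's return step. A remaining lag supports slow release or a slow conformational change. Retest at tenfold higher concentration to look for residual permeation.

**Limits.** Acid should not help neutral or permanently charged compounds. Success differs among laboratories, so verify the remedy with paired buffer and cocaine washes.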